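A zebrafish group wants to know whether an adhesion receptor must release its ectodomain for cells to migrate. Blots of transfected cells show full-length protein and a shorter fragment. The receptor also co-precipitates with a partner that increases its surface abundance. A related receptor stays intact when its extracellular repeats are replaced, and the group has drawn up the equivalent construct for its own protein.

Map this receptor's own cut before choosing a mutation.

**1. Why not copy the relative's design?**
It could preserve cleavage while disrupting partner binding, as the Robo1 Frazzled swap does in fly Robo3. That evidence is limited to cultured cells, so test the fish protein directly.

**2. How should the group design candidates?**
They should identify the fragment's new terminus by mass spectrometry and make small changes nearby.

**3. Which candidates belong in fish?**
Only those with clearly reduced shedding, retained partner co-precipitation and a normal partner-driven rise in surface level should advance.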